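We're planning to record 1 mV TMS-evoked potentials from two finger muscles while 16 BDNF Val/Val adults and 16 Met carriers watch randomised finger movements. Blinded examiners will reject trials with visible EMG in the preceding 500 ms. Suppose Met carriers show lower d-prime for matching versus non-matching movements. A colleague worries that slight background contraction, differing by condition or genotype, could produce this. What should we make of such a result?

Your colleague is right that slight contraction enlarges evoked potentials, so it is worth working out what pattern would be needed. The method was developed in relaxed hand muscles of healthy adults, and relies on surface EMG revealing nearby motor unit activity. Your participants and muscles fit those conditions. Small, superficial finger muscles show even a few active units at suitable gain, and there is no good reason to think the Met allele makes that activity harder to see.

A general difference in tension between genotypes would affect matching and non-matching trials alike. Setting responses to about 1 mV and expressing the contrast in standard deviation units removes most of the effect of overall gain. Fluctuating tension could still lower d-prime by adding variance, but halving it would require about four times the total variance. That is a lot to ask of contractions too small to see, given how variable resting potentials already are.

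A difference between conditions would have to be specific to the muscle matching the movement, and stronger in one genotype. Randomisation stops people from tensing the right muscle in advance. They could imitate after the movement appears, but your 500 ms screen covers the period immediately before the pulse, and blinding keeps rejection even-handed. Changes in excitability that remain below motor unit firing are part of the response you are measuring, although TMS alone cannot assign them to cortex or spinal cord.

I would therefore read a reliable difference as weaker muscle-specific corticospinal sensitivity to observed actions in Met carriers, with background contraction an unlikely explanation. To answer your colleague, report pre-pulse root-mean-square EMG and rejection rates by muscle, movement and genotype, and show the effect with that EMG included as a trial-level covariate. I would expect it to change little.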